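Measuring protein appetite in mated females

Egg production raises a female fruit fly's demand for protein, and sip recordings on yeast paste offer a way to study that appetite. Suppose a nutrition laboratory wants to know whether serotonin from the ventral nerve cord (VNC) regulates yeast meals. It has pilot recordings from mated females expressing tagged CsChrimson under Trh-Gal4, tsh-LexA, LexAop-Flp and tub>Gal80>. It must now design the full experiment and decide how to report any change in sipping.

Treat these females as expressing the channel in both cord and brain until imaging shows otherwise. The combination can label a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons. The SEL cells occupy the position of known sugar-responsive neurons, which is why longer sucrose sips in starved males must be assigned to VNC, SEL and PLP cells jointly. A simple comparison of lit and unlit females on yeast risks the same ambiguity.

Begin by co-staining several experimental females for the tag and serotonin, counting cells in each brain cluster. This step matters most. Existing evidence is limited to males on sucrose and identifies the SEL subtype only by location, so neither the pattern nor the behavior is guaranteed to carry over.

Next, compare the intersection with full Trh-Gal4 and with Trh-Gal4 restricted to the brain by tsh-Gal80. The restricted patterns may have brain cells in common.

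Record from fed females and females starved for about 24 hours. Because VNC serotonin slows locomotion, deliver light on food contact, for example for two seconds. Titrate its intensity, and run both unlit siblings and illuminated genetic controls.

Calculate separate effect sizes for sip duration and the intervals between sips. Cohen's d, the difference in means over the pooled standard deviation, suits roughly normal data. For other distributions, use Cliff's delta, P(test > control) − P(test < control).

Then compare directions across genotypes and feeding states. Opposite signs do not locate an effect, since a handful of brain neurons can work against the larger population.

Finally, list every labeled group in the conclusion. If all three are present, ascribe any change in yeast feeding to VNC, SEL and PLP neurons together. To narrow the claim, drive SEL selectively or remove the remaining brain expression and retest. Name the cord alone only when the effect persists in females with verifiably unlabeled brains.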